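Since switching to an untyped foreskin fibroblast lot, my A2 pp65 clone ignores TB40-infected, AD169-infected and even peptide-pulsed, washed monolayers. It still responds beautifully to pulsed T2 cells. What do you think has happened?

Your new fibroblasts are most likely HLA-A2 negative, as more than half of donors are. Pulsed peptide bypasses infection and processing, so its failure points to the presenting molecule, while the T2 result shows that the clone, peptide and readout work.

Stain uninfected cells with the anti-A2 antibody BB7.2, using T2 or the old lot as a positive control, and include W6/32 for total class I. If they are W6/32 positive and BB7.2 negative, you have your answer in about an hour.

If BB7.2 is positive, they may carry a subtype other than A*02:01 that your clone sees poorly, which needs high-resolution typing to resolve. If both stains are weak, try 100 to 500 U/mL IFN-γ for 48 hours, wash thoroughly and repeat the pulse with 1 µM peptide for an hour. Should they prove to be A*02:01 with good expression, test for mycoplasma and add pulsed T2 cells and the clone on top of the monolayer to see whether the culture is suppressing the response.

The simplest fix is to return to the old lot or use MRC-5, which is A*02:01 positive and permissive for both viruses. If you need this particular lot, transduce it with A*02:01 and keep the parental cells as a matched negative control. Either way, confirm recognition of pulsed, washed cells before spending more virus.

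Screen future lots uninfected, since CMV lowers surface class I, and bank plenty of early-passage vials when you find a good one.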